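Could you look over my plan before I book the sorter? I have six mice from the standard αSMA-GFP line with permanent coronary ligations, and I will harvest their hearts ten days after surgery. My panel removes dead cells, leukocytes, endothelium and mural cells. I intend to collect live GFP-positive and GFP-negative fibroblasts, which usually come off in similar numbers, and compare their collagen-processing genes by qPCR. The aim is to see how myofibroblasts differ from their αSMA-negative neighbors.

Go ahead with the live GFP sort. This reporter misleads around day 4, when αSMA is switching on and most cells containing it are not yet green. You are harvesting on day 10, when GFP and protein should agree above 90% in both directions. With similarly sized fractions, that leaves few myofibroblasts in your negative tube. Set gates using injured nontransgenic tissue, collect both fractions, and compare them within each mouse. Since the timing evidence is limited, keep the routine confirmation of αSMA protein and Acta2 RNA in aliquots of both fractions.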